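When two things produce the same signal and you record it under one name, that one gets too much credit.

Think about measuring a cell's top rate of glycolysis. You block respiration, drive up energy demand, and watch the medium acidify. But even without sugar you see some apparent activity, probably from another acid source or an overestimate of acidification. Count it all and you've inflated glycolysis.

Or try attaching dye to virus-like particles. Your preparation glows beautifully. Unfortunately, it also contains little vesicles shed by the producer cells, and that minority can take almost all the label. In both examples, the instrument has no way to tell you who supplied the signal.

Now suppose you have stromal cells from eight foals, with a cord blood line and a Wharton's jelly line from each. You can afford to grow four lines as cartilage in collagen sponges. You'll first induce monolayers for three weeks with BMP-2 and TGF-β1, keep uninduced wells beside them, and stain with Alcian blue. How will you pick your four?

Again you have one signal with more than one possible owner, so the total will be most misleading where your target is scarcest. You want deposited matrix. The cells are your vesicles, holding dye that you'd assign to something else. Choose the darkest wells and you may choose failures. Could you measure the background separately, as with sugar-free cells? Your uninduced wells won't do it, because cellular staining can appear with induction.

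Here is the fact you need. A line that makes hardly any cartilage can stain about as deeply as a good one, but the blue sits within its cells. So ask where before you ask how much. Code the wells, and use phase contrast beside brightfield to find the cell edges. Keep only lines whose blue outside those edges reproducibly beats their controls. Choose your four by that matrix alone, treat differences within replicate scatter as ties, and break ties in favour of cord blood.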